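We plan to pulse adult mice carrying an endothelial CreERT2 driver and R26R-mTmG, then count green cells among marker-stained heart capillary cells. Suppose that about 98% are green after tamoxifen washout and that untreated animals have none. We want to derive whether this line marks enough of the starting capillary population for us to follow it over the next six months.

A cell is counted only if its reporter recombines, is expressed and is detected. Call that combined probability p. Among N target cells, we expect L = pN labeled cells.

When p is small, changing reporters can raise L enormously, as EYFP does over mTmG in embryonic Wnt2-CreERT2 lungs. Missing label then calls for a reporter comparison.

Here, p = L/N = 0.98, without leak. Since p cannot exceed one, the greatest possible gain is 1/0.98, or about 2%. One reporter therefore suffices, and we proceed with mTmG.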